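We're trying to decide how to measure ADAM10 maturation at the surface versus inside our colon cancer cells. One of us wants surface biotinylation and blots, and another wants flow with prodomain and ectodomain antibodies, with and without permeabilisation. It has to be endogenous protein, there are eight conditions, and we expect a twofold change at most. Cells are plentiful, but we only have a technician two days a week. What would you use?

I'd use surface biotinylation. The blot separates pro and mature ADAM10 by size, so one antibody gives you a ratio within each lane. Flow compares different antibodies, permeabilisation can alter their binding, and estimating the internal pool by subtraction could easily swamp a twofold change. Folding or a binding partner might also hide the prodomain epitope in cells, making precursor look mature. To check that, you'd need to try both antibodies on cells with precursor but no mature band on a blot.

1. Grow one 10 cm dish per condition to matched, subconfluent density, since tight monolayers restrict labelling. Include a dish without biotin.
2. Wash in cold PBS with calcium and magnesium, label with 0.5 mg/ml fresh sulfo-NHS-SS-biotin for 30 minutes on ice, and quench with 100 mM glycine.
3. Lyse in 1% Triton with protease inhibitors plus 10 mM 1,10-phenanthroline or 5 µM GI254023X. Mature ADAM10 degrades itself after lysis, and ordinary cocktails won't prevent it.
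4. Save some input, then bind about 500 µg of protein to 50 µl of NeutrAvidin beads. Keep the unbound fraction as your internal pool, checking once that a second pull recovers little more. Elute in sample buffer with 50 mM DTT.
5. Blot with a C-terminal antibody, using fluorescent detection in the linear range. Expect precursor around 90 to 100 kDa and mature protein around 65 to 70. Use transferrin receptor for surface recovery and GAPDH for leakage.

Your technician can label, lyse and pull down on day one, then run gels on day two, if someone else seeds the cells and finishes the blots. After a pilot, I'd do four weekly replicates with all eight conditions in each.

Surface precursor may be too faint to quantify, so report the mature fraction of total ADAM10 and the surface fraction of mature ADAM10, correcting for the proportions loaded.

If surface abundance turns out to be the main question, live cell flow with the ectodomain antibody alone is quicker and more precise. It also makes a good independent check on your key conditions.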